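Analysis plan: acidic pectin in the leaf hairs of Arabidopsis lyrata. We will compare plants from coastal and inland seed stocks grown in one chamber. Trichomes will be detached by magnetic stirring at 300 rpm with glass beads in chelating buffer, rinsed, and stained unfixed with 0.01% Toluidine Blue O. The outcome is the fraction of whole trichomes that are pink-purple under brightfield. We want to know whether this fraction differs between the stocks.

The customary five-minute stain would probably undercount positives. In Arabidopsis thaliana it suffices for vortexed trichomes, but gently stirred ones mostly stay pale at that point and are pink-purple after an hour, probably because uninjured cells admit dye slowly. We will therefore start with 60 minutes, in the dark at room temperature. Because that timing is unverified in our species, we will first examine both stocks at 5, 30, 60 and 120 minutes and adopt one time at which both have levelled off. Early paleness will not be scored as missing pectin.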